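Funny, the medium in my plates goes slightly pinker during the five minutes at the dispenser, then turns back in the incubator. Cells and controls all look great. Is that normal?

Yes, that's normal. Bicarbonate-buffered medium loses CO2 in room air, so the pH rises a little and the phenol red turns pinker. Back in the incubator, CO2 dissolves again and the colour returns. It happens quickly in multiwell plates because the small volumes have a lot of exposed surface.

With five minutes out and healthy cells and controls, there's nothing to change. If you scale up, just take out a few plates at a time and keep the lids on while they wait, so the last plate gets about the same exposure as the first. Should runs ever stretch to 20 or 30 minutes per plate, 10 to 25 mM HEPES will reduce the drift.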